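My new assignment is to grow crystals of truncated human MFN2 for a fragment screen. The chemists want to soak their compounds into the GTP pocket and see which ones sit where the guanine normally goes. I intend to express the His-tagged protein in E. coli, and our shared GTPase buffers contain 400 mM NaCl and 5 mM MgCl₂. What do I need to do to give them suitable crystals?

Ordinarily I would purify in the shared buffers and leave nucleotide out of the drops, but those crystals would contain GDP. This protein brings nucleotide along from E. coli and comes off the columns mostly as dimer. The fragments would meet a filled pocket.

Stripped MFN2 does crystallize empty, so the change belongs in the purification. I need 1 M NaCl at pH 7.5, with no magnesium, for lysis and for nickel binding, washing and elution. Overnight dialysis against 800 mM NaCl comes next, and both that and tag removal must stay magnesium-free. Only the final sizing buffer gets any: 20 mM HEPES at pH 7.5, 150 mM NaCl, 5 mM MgCl₂ and 1 mM DTT.

I can confirm monomer by gel filtration with light scattering, but that would miss GDP bound to a monomer. I will also denature a known amount and look for GDP and GTP by HPLC against standards. Once a batch passes, I will set trays and inspect the pocket in an unsoaked crystal before handing any over.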